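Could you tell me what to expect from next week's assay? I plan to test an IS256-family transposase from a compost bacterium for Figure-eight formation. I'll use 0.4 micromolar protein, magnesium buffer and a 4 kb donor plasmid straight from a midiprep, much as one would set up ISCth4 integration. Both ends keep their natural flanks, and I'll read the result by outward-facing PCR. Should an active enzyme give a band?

Your recipe comes from the last step of a pathway, and you are applying it to the first. An enzyme may have to shape its substrate differently at each stage, so a form that speeds one stage can stall another.

Midiprep plasmid is mostly supercoiled. For ISCth4, that makes a good integration target but a donor that yields no detectable junction, while linearized donor gives a strong band. Supercoils may hinder the bending of an end into the active site, though this is untested. The evidence covers only one enzyme and construct, so I can't predict yours, but I suspect you could get an empty lane and discard a working protein.

Cut the donor once in the backbone before adding transposase, leaving both ends and their flanks intact. Make that your main reaction, with an equal amount of supercoiled donor beside it, plus one-ended linear donor and no-protein controls. After stopping the reactions, cut the supercoiled sample too, so that both amplify comparably. If your enzyme shares the preference, the band should appear mainly or only with donor cut beforehand.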